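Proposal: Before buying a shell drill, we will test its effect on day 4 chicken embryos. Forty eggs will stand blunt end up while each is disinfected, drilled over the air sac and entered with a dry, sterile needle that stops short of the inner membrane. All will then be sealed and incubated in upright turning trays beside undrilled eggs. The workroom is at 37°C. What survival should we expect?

Review: Cooling on the bench is no concern in so warm a room.

A batch left standing after a procedure does recall a known risk, that of holding delicate tissue next to a concentrated dose. After air sac DMSO, early embryos reportedly die more often if left upright for minutes, probably because they float beneath the solvent. Such eggs should be sealed and laid down individually at once.

That hazard requires something to have been delivered, however, and your needle is dry. Standing blunt end up is itself ordinary hatchery practice. Expect survival close to that of the undrilled eggs if the drill is gentle. Process the tray together, seal it, incubate upright with normal turning, and compare the groups by candling.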